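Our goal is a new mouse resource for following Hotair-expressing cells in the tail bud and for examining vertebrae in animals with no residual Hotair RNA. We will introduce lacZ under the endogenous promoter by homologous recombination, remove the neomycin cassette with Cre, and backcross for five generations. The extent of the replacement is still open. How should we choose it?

Review: Interference from the selection marker's promoter is the customary objection, and your Cre step disposes of it.

The harder matter is that your two aims pull one boundary in opposite directions. Cutting generously ensures that no functional product remains, but risks taking the signals that let an inserted marker be expressed. Cutting sparingly reverses those risks. If the vertebral study dictates your design, you will probably have mutants in which the tail bud cells cannot be seen.

This is a known difficulty at Hotair, though not a general property of exon 1 replacements. Removing nearly the whole gene from exon 1 transforms the tail vertebrae but yields no useful reporter, despite the promoter. Starting in exon 2 gives the same transformation and faithful staining. Missing control or splicing sequences are a plausible, unconfirmed reason.

I recommend budgeting for a pair of lines. Model the reporter on the 0.43 kb exon 2 replacement, preserving exon 1 and the first intron and supplying a start codon with a Kozak consensus. Verify it against endogenous RNA near E12.5. Meet your requirement for no residual RNA with a separate full deletion, and examine skeletons from both.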